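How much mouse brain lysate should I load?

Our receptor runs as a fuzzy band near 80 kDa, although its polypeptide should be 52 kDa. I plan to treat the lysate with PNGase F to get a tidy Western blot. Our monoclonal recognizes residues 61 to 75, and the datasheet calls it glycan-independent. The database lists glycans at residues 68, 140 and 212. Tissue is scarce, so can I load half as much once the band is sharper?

Most people would cut the load, expecting a compact band and a more accessible epitope. Keep your usual load and be prepared for an empty lane, because residue 68 lies inside that epitope.

PNGase F turns a glycosylated asparagine into negatively charged aspartate. An antibody that has no need for the sugar may still fail on the altered peptide. Evidence for this failure is limited, and the charge explanation is unproven, so spend one aliquot on a pilot.

1. Divide it into untreated, PNGase F and EndoH portions.
2. Load equal amounts on duplicate blots, and stain for total protein to check loading and transfer.
3. Probe one with your monoclonal and the other with an antibody that binds far from all three glycans.

A 52 kDa band seen only by the second antibody means the receptor survived and your monoclonal stopped recognizing it. Use the second antibody for your figure in that case. EndoH preserves the asparagine, so that portion may stay visible, although complex glycans will shift little.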